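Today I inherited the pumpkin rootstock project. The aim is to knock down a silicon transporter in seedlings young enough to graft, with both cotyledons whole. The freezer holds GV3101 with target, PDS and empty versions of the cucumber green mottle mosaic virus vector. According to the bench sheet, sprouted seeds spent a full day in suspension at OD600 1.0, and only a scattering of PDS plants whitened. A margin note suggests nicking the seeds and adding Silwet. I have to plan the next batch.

A full day at OD600 1.0 stands out, because that is a leaf infiltration density applied to a long seed exposure. Under those conditions, more bacteria can mean severalfold fewer silenced plants. Nicking and Silwet assume that too little is getting in, and might only add stress. I will settle density first and keep the soak plain.

My working choice is 0.4. After about 24 hours of growth with antibiotics at 28°C, I will take the cells up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. If that reads 1.6, an 80 mL bath takes 80 × 0.4 / 1.6 = 20 mL of stock.

Although 0.4 is workable in pumpkin, I cannot assume it is best. I will set up replicate dishes at 0.2, 0.4, 0.6, 0.8 and 1.0, all soaked for one day. Each density gets an empty-vector partner so that I do not mistake sickly, pale plants for silenced ones. After counting survivors and bleached true leaves, I will choose on usable silenced seedlings per seed treated. The transporter itself will still need RT-qPCR on roots at grafting age.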